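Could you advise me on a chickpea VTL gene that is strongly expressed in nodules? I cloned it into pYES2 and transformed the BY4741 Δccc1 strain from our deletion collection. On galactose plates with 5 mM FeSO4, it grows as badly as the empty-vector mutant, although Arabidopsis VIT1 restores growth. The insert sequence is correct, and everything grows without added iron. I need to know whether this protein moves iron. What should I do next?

Most people would pick more transformants, but every new colony would still be BY4741. That background can show no rescue by a VTL that does rescue in DY150, a W303 derivative. Your VIT1 control does not guarantee that weaker activity would be visible, so change the host first.

1. Request DY150 Δccc1 and its wild-type parent.
2. Transform the mutant separately with your construct, empty vector and VIT1, adding a VTL known to rescue if available. Give the parent empty vector.
3. Spot fivefold dilutions on synthetic galactose medium lacking uracil, with and without 5 mM FeSO4.
4. Check that everything grows without added iron and that iron suppresses the empty-vector mutant while the positive controls grow.
5. Score your gene against the empty-vector mutant, counting partial recovery as rescue.

If it fails there too, lower the iron and check protein accumulation and localisation. Evidence for the background effect is limited, and this retest will show whether it applies to your protein. Meanwhile, record the result as inconclusive, with no complementation in BY4741.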